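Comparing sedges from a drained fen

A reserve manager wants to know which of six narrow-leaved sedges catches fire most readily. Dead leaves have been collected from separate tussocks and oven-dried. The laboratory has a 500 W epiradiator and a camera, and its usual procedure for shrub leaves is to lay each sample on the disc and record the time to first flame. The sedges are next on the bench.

**Likely fault:** Leaves this fine can flame as soon as they touch the disc, so all six species would score nearly zero. Extra replicates or faster video are unlikely to help when ignition is as quick as placement.

**Remedy:** Reduce the heating.

1. Support a 2-mm wire mesh about 1 cm above the disc.
2. Check with a thermocouple for 370–400 °C at the empty mesh, under a steady vertical airflow of 0.1 m/s.
3. Load 0.2 g of leaves in 2-cm lengths. Film at 25 frames per second, and divide the frames from placement to flame by 25.
4. Try the finest and coarsest sedges first. Raise the mesh if either ignites immediately, and lower it if either only smoulders. Then lock the height.

**Confirming the fix:** Expect delays of a few seconds, with the shortest clearly longer than placement takes. The settings rest on limited evidence from grasses, so this check is needed for sedges. Choose replication from the pilot variance, and confirm that the final delays do not bunch near zero.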